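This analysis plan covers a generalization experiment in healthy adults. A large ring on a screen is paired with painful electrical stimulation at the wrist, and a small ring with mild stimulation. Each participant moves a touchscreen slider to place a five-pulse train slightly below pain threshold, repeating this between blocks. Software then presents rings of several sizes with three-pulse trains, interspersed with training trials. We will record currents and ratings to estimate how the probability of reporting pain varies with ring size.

We will first verify that the test train is ambiguous. Participant-selected levels can become mostly painful under imposed delivery, despite a subthreshold target and fewer pulses, which could flatten the gradient. A full-procedure pilot must yield approximately 50% painful reports across rings. A substantially higher rate will prompt two pulses or a lower target. Because these changes lack validation, we will pilot again and confirm that painful training remains painful. Repeated slider setting will not count as protection, and jointly rising currents and ratings will be flagged as possible overcorrection. Ring effects will be estimated within participants.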